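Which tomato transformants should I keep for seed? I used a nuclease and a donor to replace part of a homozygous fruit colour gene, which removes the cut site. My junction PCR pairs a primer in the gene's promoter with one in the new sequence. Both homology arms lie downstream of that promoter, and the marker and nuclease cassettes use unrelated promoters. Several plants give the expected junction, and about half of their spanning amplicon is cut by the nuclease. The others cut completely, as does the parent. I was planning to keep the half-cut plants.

Best answer: Self the half-cut, junction-positive plants as you planned, and genotype about twelve offspring from each. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, which is 97% for n = 12.

That pattern deserves much less trust when the transferred DNA carries the target's promoter, for example to drive the marker. Donor copies can then recombine, build the junction themselves and integrate elsewhere, so fully resistant plants with any junction become the better bet. Your construct contains no copy of that promoter. It cannot supply your outer primer site, and the usual reading of these plants as candidate heterozygotes is reasonable.

Carry on with routine confirmation, which also catches chimerism and ectopic targeting. Use a PCR specific to the original allele to find seedlings that lack it but keep the junction. Sequence their spanning product to check that it holds only the donor-derived allele, then examine both ends by DNA blotting and long-range PCR. Sow extra seed from any plant you suspect is chimeric.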